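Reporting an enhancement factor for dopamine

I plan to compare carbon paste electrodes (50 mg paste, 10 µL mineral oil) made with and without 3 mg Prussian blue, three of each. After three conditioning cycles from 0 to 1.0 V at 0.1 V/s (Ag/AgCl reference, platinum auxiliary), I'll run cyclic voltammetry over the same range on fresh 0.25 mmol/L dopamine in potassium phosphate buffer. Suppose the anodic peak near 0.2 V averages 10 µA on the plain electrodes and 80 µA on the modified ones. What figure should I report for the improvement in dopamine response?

Prussian blue is itself electroactive. In potassium buffer it is reduced to Prussian white near 0 V and reoxidised at roughly 0.2 V against Ag/AgCl, right where you are measuring dopamine. This reaction is reversible, so conditioning won't remove it, and even a small accessible fraction of 3 mg could supply the entire extra 70 µA.

You therefore can't report an enhancement yet, although the raw ratio is eight. Run each electrode in dopamine-free buffer with identical conditioning, subtract that current, and compare the remainders. Better still, since dopamine may alter the Prussian blue wave, measure several dopamine concentrations and report the ratio of the modified and plain calibration slopes.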